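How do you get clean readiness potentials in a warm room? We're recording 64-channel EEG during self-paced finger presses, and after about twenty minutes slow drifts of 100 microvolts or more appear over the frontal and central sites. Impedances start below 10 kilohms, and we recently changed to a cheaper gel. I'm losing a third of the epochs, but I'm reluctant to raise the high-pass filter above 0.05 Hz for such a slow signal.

This is most likely sweat, given the warmth and delayed onset. Keep your 0.05 Hz filter, and recheck impedances when the drift starts.

- If they are stable or falling, suspect sweat. Aim for 19 to 21 °C or use a fan, remove extra layers, and take breaks every ten minutes.
- If they are rising, the gel is probably drying. Top it up or switch back. Using both gels at interleaved sites for one session will test this.
- If the channels drift in lockstep, reseat the reference and ground.

If you can't cool the room, gently abrade to below 5 kilohms, which reduces skin potentials. For existing recordings, try robust detrending with the movement windows masked, checking that it preserves the readiness potential in your clean epochs.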